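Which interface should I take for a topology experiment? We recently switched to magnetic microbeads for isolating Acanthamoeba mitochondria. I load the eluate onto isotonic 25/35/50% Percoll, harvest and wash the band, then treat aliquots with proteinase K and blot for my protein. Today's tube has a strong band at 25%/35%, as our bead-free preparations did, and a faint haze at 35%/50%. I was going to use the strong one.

Harvest the strong band at 25%/35%, as you intended. Puncture the wall with a syringe needle and draw off about 2 mL. Dilute that with 12 mL of isotonic buffer, pellet at 15,000 g for 10 minutes, and resuspend gently in buffer without protease inhibitors.

The time to expect a different position is when mitochondria meet proteinase K before the gradient. They can then settle at 35%/50% while still intact, probably because digestion releases buoyant scraps of other organelles. In your workflow, the enzyme goes in after the band has been harvested. The mitochondria you loaded were undigested, so that cause of a shift is absent.

The switch to microbeads gives you no reason to move the needle either. Untreated Acanthamoeba mitochondria collect at 25%/35% with or without beads, which agrees with what you see.

Carry on with your normal marker checks and topology assay. Include an aliquot without enzyme and one with enzyme plus detergent, and probe an intermembrane-space protein to confirm that the outer membrane is sealed.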